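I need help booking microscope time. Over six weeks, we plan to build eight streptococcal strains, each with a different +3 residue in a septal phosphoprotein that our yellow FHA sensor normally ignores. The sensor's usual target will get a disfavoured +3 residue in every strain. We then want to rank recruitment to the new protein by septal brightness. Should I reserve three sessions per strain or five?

Before counting sessions, notice that the whole schedule assumes that one position controls the choice between two intact proteins. Where recognition extends beyond a motif, or one partner supplies most of the usable sites, editing that position may change little. One or both of these probably applies in this system, where even exchanging −2 to +3 can leave the sensor with its original target and give the recipient no detectable recruitment.

Single substitutions are unlikely to do better. Your eight strains could all display residual binding to the old protein, and extra sessions would only sharpen a meaningless ranking.

Because +3 alone doesn't select an FHA sensor's target in cells, book a pilot first. Build the most promising strain, confirm that both proteins are phosphorylated, and compare it with derivatives carrying alanine at each phosphosite. Include domains with different peptide preferences, which should converge on the old target if availability dominates. Meanwhile, model both whole substrates with the sensor. Give the next sessions to mutants of any contact unique to the old target, altered on the substrate, the sensor and both, with checks on phosphorylation, sensor levels and aggregation. Reserve time for the full ranking only once you have a signal that needs the kinase and the new protein's threonine.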